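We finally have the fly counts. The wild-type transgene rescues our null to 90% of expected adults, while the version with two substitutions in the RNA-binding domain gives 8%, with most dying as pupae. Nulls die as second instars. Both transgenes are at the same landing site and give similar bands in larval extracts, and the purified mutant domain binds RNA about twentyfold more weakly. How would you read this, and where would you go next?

RNA binding is probably needed for full function, though this mutant alone may overstate how much. Survival to pupation suggests either that residual binding supports larval growth or that the protein has an earlier, binding-independent role. I'd go on in this order:

1. Compare RNA binding in larvae by CLIP or RIP-qPCR, and check pupal protein levels, localization and folding of the purified domain. A mutated domain can sometimes mislocalize a normally expressed protein, doing more harm than a missing one.
2. Test one versus two mutant copies in the null. Substantially more adults with two would favor residual activity.
3. Put a folded, binding-dead version at the same site, ideally a domain deletion if the rest stays active and correctly localized. Second instar death would implicate residual binding, whereas pupal death would support a separate function. Many more adults would suggest that your substitutions harm something besides RNA binding.
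4. Stage the pupal deaths, then run RNA-seq on both rescue lines just before defects appear to find candidate targets. Collecting white prepupae keeps developmental delay from confounding the comparison.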